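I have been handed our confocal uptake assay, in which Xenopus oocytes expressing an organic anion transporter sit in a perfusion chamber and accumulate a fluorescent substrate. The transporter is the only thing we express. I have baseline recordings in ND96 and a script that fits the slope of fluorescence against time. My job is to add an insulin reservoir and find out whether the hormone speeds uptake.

With no receptor cRNA, I am depending on the oocyte's own insulin receptor, so the perfusate matters. Even the 2 mM K⁺ in ND96 can flatten a severalfold response, and unchanged slopes would tell me little.

I will make ND96 with its KCl swapped for equimolar NaCl and put that in the rinse, insulin and substrate lines. First I must check that this transporter works without external K⁺. Then I will pretreat for 30 minutes with 50 nM to 1 μM insulin and fit only the linear part of uptake.

I cannot switch buffer and add hormone together without a control, because losing K⁺ may move the basal slope. Both this medium and a parallel ND96 series need untreated and water-injected oocytes. From the corrected slopes, I will report the stimulated-to-basal ratio and the difference.

Responses can depend on substrate, and I have no evidence about this dye, so I will blot for phospho-Akt before believing a negative. A positive would demonstrate capacity to respond, leaving its physiological size open.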